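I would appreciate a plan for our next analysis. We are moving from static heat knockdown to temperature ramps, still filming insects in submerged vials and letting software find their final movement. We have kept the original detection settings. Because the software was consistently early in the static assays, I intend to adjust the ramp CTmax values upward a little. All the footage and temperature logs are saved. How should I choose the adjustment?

Hand-score a subset of ramp videos from every treatment and calculate automated minus manual CTmax before adjusting anything. Your values may already be too high. Missed twitches make static scores early, but warming water probably adds artifacts that pass the old threshold. Just one after coma raises CTmax by the delay multiplied by the ramp rate.

Reset the threshold using dead insects filmed through a full ramp, and review endpoints well after activity collapses. Evidence for this reversal is slim, so let your own comparison settle the direction. Meanwhile, report the values as relative and possibly overestimated.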